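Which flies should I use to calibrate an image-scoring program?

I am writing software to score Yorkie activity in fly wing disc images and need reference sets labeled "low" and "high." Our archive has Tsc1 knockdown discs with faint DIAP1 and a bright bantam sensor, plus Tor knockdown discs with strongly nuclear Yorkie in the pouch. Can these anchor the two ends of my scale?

Best answer: Both labels could be wrong. Losing Tsc1 hyperactivates TOR, which can depress DIAP1 and bantam together while Yorkie works normally, so their agreement cannot establish "low." Blocking TOR leaves pouch Yorkie nuclear and less phosphorylated, yet it binds targets less and transcription drops. Assign labels from several transcriptional reporters instead: fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer. Where readouts disagree, check enhancer binding by chromatin immunoprecipitation. These TOR effects have not been widely tested, so compare your stocks with Yorkie knockdown, which also supplies a sound "low" reference.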